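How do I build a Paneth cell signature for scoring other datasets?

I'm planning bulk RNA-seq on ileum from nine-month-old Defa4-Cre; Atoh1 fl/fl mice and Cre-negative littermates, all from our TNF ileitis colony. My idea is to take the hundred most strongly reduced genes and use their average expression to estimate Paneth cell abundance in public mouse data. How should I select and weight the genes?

Establish which cells your mutants lack before ranking anything. As this cross ages, the loss extends from Paneth cells to all secretory cells of the small intestine, with colonic specification preserved. At nine months, expect your list to include goblet genes such as Muc2 and enteroendocrine genes such as Chga. Your score could then report a change in goblet cells as a change in Paneth cells. Weighting by fold change cannot separate lineages that disappear together.

At harvest, fix some adjacent ileum and some colon from both groups. Run Alcian blue/PAS, lysozyme, and enteroendocrine and tuft stains. Goblet cell depletion in mutant ileum alone confirms the wider phenotype. If controls are equally depleted, look at inflammation, age or staining failure.

If only Paneth cells are missing, rank the reduced genes, keep those expressed in Paneth cells, and average their standardized expression. If the other lineages are depleted too, label this list as a signature of small intestinal secretory cell loss, and build your Paneth score from sorted cells or a younger cohort that passes the same stains.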